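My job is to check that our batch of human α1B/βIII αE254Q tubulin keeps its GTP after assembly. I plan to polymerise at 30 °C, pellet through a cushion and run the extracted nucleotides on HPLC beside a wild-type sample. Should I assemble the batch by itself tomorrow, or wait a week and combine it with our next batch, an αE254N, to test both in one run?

By itself, it gives a lattice with an identical flaw in every dimer, and flaws repeated like that probably compound. I can expect fast nucleation, curved growth and too little expansion. If I wanted cap geometry, I would need about 20% Q in αE254N.

But I'm only asking which nucleotide this batch holds. Curved microtubules still pellet, and extraction destroys their geometry before anything reaches the column. GTP from a 12-protofilament tube elutes just like GTP from a 13-protofilament one. Combining batches would only leave me unsure which had produced any GDP. I'll assemble pure Q tomorrow.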